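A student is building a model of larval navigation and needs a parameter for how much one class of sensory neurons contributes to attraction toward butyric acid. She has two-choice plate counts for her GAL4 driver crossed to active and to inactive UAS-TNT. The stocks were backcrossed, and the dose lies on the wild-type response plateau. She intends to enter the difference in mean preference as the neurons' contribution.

Question 1. Why might that difference give the model the wrong value?

It combines the effect of silencing with any effect of the active TNT strain itself. That strain can apparently reduce attraction with no driver present, so the model could give substantial weight to neurons that contribute nothing. Her precautions do not settle this. Backcrossing retains the insertion, inactive TNT cannot reproduce leakage of active protein, and a dose that saturates wild type may be inadequate for this strain. The cause is unproven and the evidence rests on a single odorant and assay, so there is no standard correction to borrow.

Question 2. What should she collect instead?

She should add two genotypes by crossing each TNT line to her background strain. She then pilots these and the driver with inactive TNT over several doses. Before testing more silenced larvae, she fixes the lowest dose at which all three controls show robust, similar attraction, paying closest attention to driverless active TNT. She then assays all four genotypes together on about 20 plates apiece, with 50 larvae per plate. Each plate yields (O − S)/(O + S), where O and S are the counts in the odor and solvent zones.

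Question 3. What value belongs in the model, and when can she trust it?

She should use (driver with active − driver with inactive) − (active alone − inactive alone), carrying its confidence interval into the simulations. This is the interaction contrast in a two-way ANOVA of driver presence and TNT form. To treat the neurons as required, she needs post-hoc tests separating silenced larvae from both active TNT alone and driver with inactive TNT. An unrelated driver with active TNT should preserve attraction, and ideally a receptor mutant should support the result. The parameter applies only to the tested dose, because equally attractive concentrations can depend on different pathways.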